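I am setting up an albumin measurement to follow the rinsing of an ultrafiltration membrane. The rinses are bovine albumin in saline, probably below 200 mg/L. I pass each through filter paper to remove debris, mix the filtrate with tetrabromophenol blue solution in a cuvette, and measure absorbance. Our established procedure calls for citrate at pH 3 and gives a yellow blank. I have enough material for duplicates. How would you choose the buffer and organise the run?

Most people would start with the established pH 3 buffer, and that is the right choice here. The acidity keeps most of the free dye yellow, so the blue form favoured by albumin binding stands out against a low background.

That reasoning can mislead when the dye and buffer are dried on filter paper and then wetted with sample. The spot's pH need not match the stock's, and citrate at pH 4 can give a two- to threefold steeper calibration. Your paper only removes debris. The colour develops in a cuvette of buffered liquid, so there is no reason to borrow that adjustment.

Prepare the reagent as written and confirm its pH. Make a saline blank and at least five albumin standards spanning the expected concentrations. Compare a filtered standard with an unfiltered one, since the filter may retain some protein. Read standards and duplicate rinses after the same interval, fit the linear region, and dilute and repeat any sample above it. Spike one rinse with albumin to confirm recovery.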